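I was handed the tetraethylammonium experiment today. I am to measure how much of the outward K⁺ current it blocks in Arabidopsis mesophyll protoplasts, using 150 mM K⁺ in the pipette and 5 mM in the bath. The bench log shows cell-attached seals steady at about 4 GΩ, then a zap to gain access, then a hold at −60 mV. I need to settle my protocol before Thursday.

I would normally hold negative, though that can backfire in leaf protoplasts that open before sealing tightly, where inward current often swells until the cell is gone. That would call for settling and resting at 0 mV. But the log shows steady gigaseals before the zap, so I have no reason to switch.

I will keep −60 mV, wait for a stable baseline, and repeat the same depolarizing step before, during and after the blocker, checking access throughout. Fractional block will be one minus the ratio of leak-corrected treated current to control current.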